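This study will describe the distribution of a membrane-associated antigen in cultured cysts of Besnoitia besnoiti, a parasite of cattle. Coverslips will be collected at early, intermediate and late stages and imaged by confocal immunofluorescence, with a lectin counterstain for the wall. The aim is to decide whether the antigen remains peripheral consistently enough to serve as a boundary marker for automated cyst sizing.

Base the primary analysis on coverslips exposed once to 0.01% saponin for 10 minutes and then processed without detergent, with more strongly permeabilized partners at every stage. In Toxoplasma, continuous saponin can strip GRA5 from mature cysts, while a pulse leaves young walls unstained by Dolichos lectin. One uniform protocol could therefore disqualify a good marker or overlook early cysts.

**Pilot.** This behavior is known from one Toxoplasma strain in fibroblasts and varies between proteins. We will first check the antibody and lectin under all treatments at the earliest and latest stages.

**Preparation.** All coverslips will receive 4% paraformaldehyde for 10 minutes, followed by 0.1 M glycine. Arm A will receive the pulse, with detergent excluded from all subsequent blocking, antibody, lectin and wash solutions. Arm B will be blocked for 30 minutes at room temperature with 0.01% saponin, which will remain throughout staining. Arm C will follow B with 0.2% Triton X-100 substituted, providing access to the youngest walls and an extraction control.

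**Inclusion.** Cysts will be located by transmitted light and confirmed by a bradyzoite marker. Lectin staining will not be required.

**Primary outcome.** The number of cysts with peripheral antigen will be divided by the number imaged for each stage and arm. Arms will never be pooled.

**Position.** Lectin-positive cysts will be masked at their widest plane and measured in concentric layers one pixel thick. Each channel will be background-subtracted and divided by its maximum. Antigen peaking at or just beyond the lectin will be reported as consistent with wall or membrane, without distinguishing them.

**Interpretation.** Peripheral signal retained in A but lost in B or C will be treated as probable extraction, and the antigen will remain a candidate under pulse conditions. A decline with age will be considered potentially biological only if it also occurs in A. Internal puncta will not establish movement, and unstained interiors in A will not establish absence.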